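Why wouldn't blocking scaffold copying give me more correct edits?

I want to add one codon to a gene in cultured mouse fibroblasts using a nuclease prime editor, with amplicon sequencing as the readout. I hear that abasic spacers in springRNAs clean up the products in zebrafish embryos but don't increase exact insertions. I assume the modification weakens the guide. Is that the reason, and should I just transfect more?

Weaker guides could be hiding a benefit, but it is also plausible that scaffold copying doesn't compete with exact editing. The explanation is too unsettled to justify a dose increase.

The zebrafish effect itself is clear: scaffold insertions drop, exact ones show no measurable rise, and precision improves. A short homology arm, by contrast, gives several times more exact insertions.

Fibroblasts need not follow suit. Transfect a pegRNA with a 13-nt arm alongside plain and spacer springRNAs at equal doses, and keep whichever gives the most exact reads out of all reads.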